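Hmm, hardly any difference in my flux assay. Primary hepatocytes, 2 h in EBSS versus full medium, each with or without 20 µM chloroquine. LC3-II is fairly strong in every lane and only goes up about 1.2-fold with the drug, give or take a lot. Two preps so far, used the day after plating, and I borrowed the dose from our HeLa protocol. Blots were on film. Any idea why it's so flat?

Most likely 20 µM chloroquine isn't fully blocking hepatocyte lysosomes in 2 h.

1. Compare 50 and 100 µM chloroquine with 100 nM bafilomycin for 2 and 4 h in EBSS. A bigger rise confirms an incomplete block.
2. Film saturates easily, so strong bands can hide real differences. Rerun your existing lysates as a twofold dilution series on a digital imager, which is the quickest check.
3. Basal autophagy may still be high after isolation. Try day two, and refeed with fresh full medium 2 h beforehand.

Normalize LC3-II to total protein, and keep bicarbonate-buffered EBSS under the right CO2, since chloroquine uptake depends on pH. If it stays flat, try 20 mM ammonium chloride with 100 µM leupeptin.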